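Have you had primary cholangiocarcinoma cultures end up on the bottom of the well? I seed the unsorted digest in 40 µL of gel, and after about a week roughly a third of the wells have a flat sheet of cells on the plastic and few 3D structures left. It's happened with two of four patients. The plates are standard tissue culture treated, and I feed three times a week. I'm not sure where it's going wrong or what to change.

This is common with unsorted digests. Most likely, cells settle before the gel sets and attach to the treated plastic, while fibroblasts pull the gel apart, which would explain the differences between patients.

Switch to prewarmed suspension plates, keep the gel at 80% or more by removing all liquid from the pellet, and seed 15 to 20 µL domes. Set them upside down for 20 to 30 minutes, then add warm medium down the wall.

Check the sheet's morphology. Spindle cells suggest fibroblasts, so pre-plate the digest for 30 to 60 minutes and embed the unattached fraction. Cobblestones suggest epithelium, which you can detach and re-embed.

Move surviving organoids into fresh gel now. If it recurs, seed over a preset gel layer and hand-pick organoids at the first passage.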